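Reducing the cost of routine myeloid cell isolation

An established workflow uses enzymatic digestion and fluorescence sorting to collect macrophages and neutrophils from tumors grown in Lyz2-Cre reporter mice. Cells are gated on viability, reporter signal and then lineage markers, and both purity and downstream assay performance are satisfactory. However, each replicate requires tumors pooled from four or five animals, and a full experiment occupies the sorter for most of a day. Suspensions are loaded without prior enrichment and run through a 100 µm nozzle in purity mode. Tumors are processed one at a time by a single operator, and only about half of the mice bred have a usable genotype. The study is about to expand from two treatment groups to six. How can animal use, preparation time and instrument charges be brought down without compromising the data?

To cut animal use, check the reporter gate first. Lyz2-Cre reporters can miss most neutrophils and about half the macrophages in a tumor, even with homozygous Cre. This may not hold in your model, so regate existing files by lineage first and measure each reporter-positive fraction against a Cre-negative tumor. If it is low, sort on surface markers alone, unless you need recombined cells.

The biggest saving in instrument time should come from magnetic CD11b enrichment before sorting. Removing most tumor cells and debris shortens the run and reduces coincidence aborts, often improving recovery. Keep the 100 µm nozzle and purity mode, and collect both populations simultaneously. If myeloid cells already dominate the suspension, debris removal will help more.

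- To reduce pooling, establish the minimum input each assay needs and count cells after each step to locate losses. Low-input RNA sequencing needs only a few thousand cells, so one or two tumors may suffice.
- To reduce surplus breeding, cross Cre homozygotes with reporter homozygotes, making every pup usable and heterozygous at both loci, and recheck labeling. If antibodies alone define the populations, wild-type mice are simpler still.
- To shorten preparation, digest four to eight tumors in parallel on a heated shaker, use master mixes, and have a second person stain while the first batch sorts.
- To contain the expansion, share one control group where vehicles and schedules allow, and represent all six groups on each sort day so that treatment is not confounded with batch.

Before switching, split one suspension between the old and new workflows and compare yield, purity, subset proportions and the downstream readout, since unlabeled cells may differ. For assays that tolerate lower purity, Ly6G selection followed by F4/80 beads may replace sorting altogether.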